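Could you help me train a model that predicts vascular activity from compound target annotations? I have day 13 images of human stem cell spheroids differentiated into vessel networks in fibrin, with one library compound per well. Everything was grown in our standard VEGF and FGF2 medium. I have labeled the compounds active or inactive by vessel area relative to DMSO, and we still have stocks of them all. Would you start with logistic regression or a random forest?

Repair the labels first, because either model will learn their omissions. At present, "inactive" means only that area was unchanged with supplements. Such cultures also form similar amounts of network without them, beginning inside the spheroids with less outward sprouting. Drug responses can differ sharply between those conditions, even to the point of vessels vanishing in just one. BMP inhibition, for example, can look stronger in basal medium.

1. Confirm that your line forms networks in both media and sprouts more with supplements around day 6. The evidence for this behavior is limited to one line and a few compounds.
2. Rerun the library, including the inactives, on days 2–12 with and without 50 ng/mL VEGF plus 20 ng/mL FGF2. Put both conditions and their respective DMSO wells on each plate.
3. Calculate treated/DMSO within each medium, and annotate sheets, rounded cells and missing endothelium.
4. Keep two labels per compound, using each medium's control variability for cutoffs. Define overall activity as a hit in either.
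5. Then start with regularized logistic regression, keeping all wells of a compound in the same validation fold.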